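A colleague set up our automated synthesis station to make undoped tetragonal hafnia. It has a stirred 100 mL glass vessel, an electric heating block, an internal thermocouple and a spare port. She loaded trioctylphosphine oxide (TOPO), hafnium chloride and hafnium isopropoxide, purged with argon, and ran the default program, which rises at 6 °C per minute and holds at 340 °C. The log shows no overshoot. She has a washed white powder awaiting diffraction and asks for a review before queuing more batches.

The queue should wait, because this powder is likely to consist of monoclinic rods. The station controls temperature well, but it carries the precursors slowly through 200–340 °C just as a manual ramp would. That is probably where elongated crystals get started. The important change is to withhold the precursors until the TOPO has reached its final temperature. Selecting the fastest program is not a dependable substitute, since no sufficient ramp rate has been established.

I recommend the following revision.

1. Confirm that the vessel, seals and probe are rated for the intended temperature.
2. Inside a glovebox, blend 0.64 g of HfCl4 and 0.95 g of the isopropoxide's isopropanol adduct, which is 2 mmol of each. Close them in a glass transfer vessel that fits the spare port.
3. Load only 10 g of degassed TOPO, and program a pause at 340 °C under argon. A pause at 390 °C also gives tetragonal dots, and they are a little smaller.
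4. Wait until the internal probe shows that the liquid has reached the setpoint. With fast stirring and argon flowing outward, deliver the entire charge at once. The station must be shielded and vented into a hood to handle the burst of flammable, corrosive vapor.
5. Begin with a two-hour hold. That time is not optimized for this route, so take aliquots.
6. Let the batch fall to about 80 °C, then wash it with acetone.

Run diffraction on both the existing powder and the new one, remembering that it will not easily separate tetragonal from cubic at these sizes. Measure a few hundred particles by TEM at low dose, because an intense beam can itself convert them to monoclinic. Rounded dots with a length-to-width ratio around 1.3 are the target. If the ratio reaches 2, inspect the temperature log at the moment of addition.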